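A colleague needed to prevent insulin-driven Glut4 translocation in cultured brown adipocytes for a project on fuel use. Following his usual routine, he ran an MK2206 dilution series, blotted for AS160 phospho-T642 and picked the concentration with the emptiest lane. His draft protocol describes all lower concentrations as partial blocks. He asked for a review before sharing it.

Calling those doses partial blocks may discard fully effective ones and prescribe an overdose. MK2206 can eliminate translocation despite substantial remaining T642 phosphorylation.

He should repeat the series measuring surface HA-Glut4-GFP, and adopt the lowest dose that cuts insulin's increment to within a preset 5–10% of its size in vehicle. He should then confirm that drug-resistant Akt2-W80A restores the response there, which ties the block to Akt.

Results vary between labs, and brown adipocytes may differ, so he should check the new curve against his blots.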